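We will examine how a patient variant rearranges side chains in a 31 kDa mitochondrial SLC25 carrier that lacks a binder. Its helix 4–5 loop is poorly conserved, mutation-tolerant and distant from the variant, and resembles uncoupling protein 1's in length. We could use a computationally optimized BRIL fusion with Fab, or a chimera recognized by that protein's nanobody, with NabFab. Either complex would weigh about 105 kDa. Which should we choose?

Review: Particle size is the customary concern, but equal masses give it no say in this choice. The designs differ in how the alignment aid is held. Images registered on one component preserve detail elsewhere only if the whole assembly keeps a single shape. BRIL's connecting helices can bend even after optimization, probably blurring the carrier. The normal and variant maps could then look alike merely because neither resolves side chains.

Choose the chimera, which can reach that level of detail, while acknowledging that the precedent is a single carrier. Install the complete donor segment of about 20 residues, crossing over where the backbones overlap, without linkers or a shift in register. Include nearby substitutions that restore the loop's packing and nanobody contacts. The nanobody needs Fab-contacting framework residues from a scaffold such as TC-Nb4 before the universal NabFab will enlarge it, and the anti-Fab elbow nanobody completes the complex.

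Use an identical graft for both alleles, check each one's expression and activity against its ungrafted counterpart, and confirm four-component coelution. Compare the native helices, excluding the borrowed loop from interpretation.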